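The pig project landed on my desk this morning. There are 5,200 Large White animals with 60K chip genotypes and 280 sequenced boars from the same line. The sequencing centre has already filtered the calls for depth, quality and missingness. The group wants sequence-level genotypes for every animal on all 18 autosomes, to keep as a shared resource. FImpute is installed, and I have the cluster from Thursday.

Ordinarily I would feed in everything that passed the filters, but those judge variants singly and miss stretches packed with sequence variants and nearly bare of chip markers. A few such megabases, perhaps duplicated or misassembled, can stop FImpute for a whole chromosome. I know that risk from sheep and cattle, so I need to locate any pig equivalents myself.

Before Thursday I'll tally both kinds of site in consecutive 1-Mb bins and compare each tally with its chromosome's median. Marker-poor bins go on a watch list, with the variant-rich ones at the top. There is no established cutoff, and an odd bin may run fine, so I won't delete any yet.

If a chromosome dies, I'll strip its worst listed block from the boars, chip animals and map, renumber the indices, and retry before requesting more memory.

Finished chromosomes can still conceal bad patches. I'll hold out the boars in five folds, mask them to 60K, and plot the correlation between true and imputed genotypes by bin. The shared files will list every removed interval and every bin under roughly 0.7.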